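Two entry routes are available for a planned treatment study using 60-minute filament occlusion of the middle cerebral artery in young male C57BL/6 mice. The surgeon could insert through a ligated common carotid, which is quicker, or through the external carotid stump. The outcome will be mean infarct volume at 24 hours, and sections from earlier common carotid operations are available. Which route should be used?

Choose the external route, with the common carotid kept open, if your stored sections show posterior infarcts and a pilot confirms the benefit.

The carotid supplies the posterior cerebral artery territory past a short filament. Closing it interrupts that supply and can roughly double an affected mouse's lesion. Let the ordinary volume be V and the affected fraction be p. The mean is then about (1 − p)V + 2pV = (1 + p)V, and the mixture adds about p(1 − p)V² to the variance. Thus a chance difference in p between groups can resemble a treatment effect.

Results differ between labs, so estimate your own p by blinded hippocampal and thalamic scoring of about 20 mice, accounting for deaths and exclusions.

To reduce p, preserve carotid flow and use a 1.5 mm coating. An open carotid allows collateral flow that weakens ischemia, so also tie the pterygopalatine artery temporarily. Switch if a randomized pilot gives fewer posterior infarcts with cortical flow still falling by more than 80%. If your sections show none, keep the quicker route and continue monitoring.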